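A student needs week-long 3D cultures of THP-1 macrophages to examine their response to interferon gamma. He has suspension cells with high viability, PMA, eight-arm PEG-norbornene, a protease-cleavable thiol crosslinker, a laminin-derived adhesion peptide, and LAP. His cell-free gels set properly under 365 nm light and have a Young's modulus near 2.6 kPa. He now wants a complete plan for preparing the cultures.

**1. At what stage should the cells enter the gel, and why?**

They should enter as untreated monocytes. Making macrophages on plastic first seems sensible because it supplies a uniform population, but those cells can survive poorly under polymerization conditions that monocytes withstand. High viability before casting does not rule this out. Free radicals are the suspected cause, with detachment injury and unsuitable ligands as possible contributors.

**2. How should he make the cultures?**

He should prepare precursor in PBS with 7 mM norbornene groups, 5 mM crosslinker thiols, 2 mM adhesion peptide, and 2 mM LAP, containing 5 million monocytes/mL. He casts thin gels of 20–40 µL and illuminates them at 365 nm and 10 mW/cm² for two minutes.

Only then does he differentiate the cells, placing each gel in 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours. Some gels receive no PMA and serve as monocyte controls. He washes at least twice and supplies PMA-free medium before adding interferon gamma. If unstimulated secretion is high, he should pilot longer washes or a rest period.

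**3. How will he know that it worked?**

The evidence is narrow and other labs have had mixed outcomes, so he must test his own cultures. He should score live and dead cells in confocal stacks on days 1, 3, and 7.

To assess differentiation, he pools about four gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, pipetting every ten minutes. He pellets the cells at 150 × g for five minutes, stains surface CD11b, and then fixes, permeabilizes, and stains CD68. By flow cytometry, they should resemble macrophages differentiated on plastic and differ from the untreated encapsulated cells. Any cytokine measurements should be divided by viable cell number.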